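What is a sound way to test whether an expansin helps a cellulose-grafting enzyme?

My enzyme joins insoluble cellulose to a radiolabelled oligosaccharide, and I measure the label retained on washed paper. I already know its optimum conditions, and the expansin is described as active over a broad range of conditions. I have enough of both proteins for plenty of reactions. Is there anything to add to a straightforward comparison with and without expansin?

Best answer: Yes, make that comparison at several pH values from the outset. An expansin can look useless at the enzyme's optimum yet stimulate it on either side, and the expansin's own broad activity range won't warn you. For instance, EXLX1 does little for hetero-trans-β-glucanase (HTG) at its optimum of 5.5, more at 6–6.8 and most near 4.5.

**Design.** Bracket your optimum with values that retain measurable activity, and include the physiological pH. For HTG, 4.5, 5.5, 6.0 and 6.8 are suitable. Run both treatments at least three times at each value, confirming pH in scaled-up mixtures that include storage buffers. Try filter paper both untreated and pretreated with 6 M NaOH.

**Reaction.** Give 20 mg of paper 20 µL of matched buffer with or without 0.4 µg expansin. Follow with 10 µL containing enzyme, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Incubate at 22°C, using a pilot lasting up to 24 hours to find an enzyme dose and time giving linear incorporation everywhere.

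**Washing.** End the reaction with formic acid. Remove noncovalent label with 6 M NaOH, first for 12 hours at 20°C and then for one hour at 100°C. This requires face protection and alkali-resistant containers. Leave the papers in running water overnight, then dry and count them.

**Analysis.** Correct for inactivated-enzyme blanks. Report rate(with)/rate(without) and rate(with) − rate(without) separately for each pH, because ratios swell as the baseline falls.

**Controls.** At a responsive pH, look for dose dependence using 0, 0.4 and 0.8 µg. Expansin alone should produce nothing. Survival in excess BSA argues against mere blocking of enzyme adsorption, and loss of the effect on a soluble donor points to cellulose accessibility.

The evidence covers just one unpurified protein pair in vitro, so don't simply adopt 4.5 for yours.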